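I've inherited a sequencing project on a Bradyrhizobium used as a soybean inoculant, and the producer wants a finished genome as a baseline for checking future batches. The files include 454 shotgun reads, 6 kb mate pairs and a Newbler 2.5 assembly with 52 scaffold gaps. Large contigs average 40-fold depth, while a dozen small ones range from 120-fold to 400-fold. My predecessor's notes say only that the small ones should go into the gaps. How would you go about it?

Dividing by 40 suggests that those small contigs represent three to ten copies each, so expect to use them repeatedly. The essential precaution is to tailor their ends separately for every gap. Each was assembled from several loci and may finish in DNA belonging to only one. Demanding perfect terminal overlaps would leave the other sites open, while inserting the whole contig would add misplaced DNA and duplicate overlaps. Those errors would later look like changes in your production batches.

Begin by finding the paths. BLASTN the last 1,000 bases on either side of each gap against the whole assembly in both orientations. Reasonable, though unoptimised, cutoffs are E below 1e-10 and more than 95% identity within the local match. Take hits that point correctly into the gap even when the repeat has a nonmatching end. Nobody has established how long such an end can be, so examine it and see whether it belongs beside a different gap. Walk on from each accepted contig until you reach the far side.

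Next, align the pieces. Wherever a repeat's tip conflicts with the unique flank, cut away the tip and let the flank stand. Call the consensus after that, with shared bases included once.

Then challenge each fill. If the flanks can also meet without the element, try the version containing it first, since a duplicated target site can give a convincing false closure. Compare the added length with the mate-pair prediction. When one repeat length is missing, map pairs onto two copies spaced by 50 Ns, remembering that success demonstrates a tandem without locating it. When the fill is too long, check for clipped reads from cells lacking the element. Keep similar partial-depth contigs as distinct variants.

Finish by remapping, investigating junctions under about fivefold depth, and correcting repeat interiors from mates anchored in unique DNA. Budget for PCR across ribosomal operons, long short-repeat arrays and anything unsequenced.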